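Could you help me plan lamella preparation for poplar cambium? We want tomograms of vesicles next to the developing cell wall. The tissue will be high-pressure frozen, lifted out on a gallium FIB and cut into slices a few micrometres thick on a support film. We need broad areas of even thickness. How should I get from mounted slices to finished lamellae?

The customary route is to polish the leading face at low current with the top bare, then coat and thin. In lift-out sections of frozen Arabidopsis roots, that leaves too much curtaining, meaning streaks along the milling direction. In those roots, capping, polishing at 1 nA and coating together give a continuous protective layer and minimal streaking. For poplar, treat this as a risk to check, particularly as results vary from lab to lab.

Begin by inspecting a lamella made your normal way. If its platinum is continuous and the tissue is smooth, keep your procedure. If it curtains, try the whole sequence with a built-in comparison. These starting settings are for roughly 5 µm sections on silver-coated film.

1. Mount about six sections from a single block on one grid, and record which three will be capped first.
2. Set the grid perpendicular to the ion beam. Polish the leading faces of the other three with a cleaning cross-section at 30 kV, 1 nA and 4 µm z-depth.
3. With the gas injector perpendicular to the grid, deposit organometallic platinum over all the tops for 20 seconds.
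4. Polish the three remaining faces exactly as in step 2.
5. Go back to the 10° milling angle and coat the faces for 60 seconds.
6. Thin all six alike, then have a colleague score platinum gaps and curtains in coded cryo-TEM images.

Hold the current at 1 nA in both groups. The cap may keep the beam from carving top irregularities into the face, but the polish and face coat might be what helps, and matching the current lets you see whether order matters.

If both groups streak equally, investigate the face coat, contamination and the cambium itself. If both are smooth, choose the handier order. If capping first wins, prepare your vesicle samples that way.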